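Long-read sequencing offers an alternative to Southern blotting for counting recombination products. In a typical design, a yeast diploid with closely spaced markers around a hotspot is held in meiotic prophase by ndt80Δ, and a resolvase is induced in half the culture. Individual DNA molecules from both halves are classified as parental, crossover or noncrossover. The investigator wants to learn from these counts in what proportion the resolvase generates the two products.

However accurate the counts, the difference between the two halves can misrepresent the enzyme. Double-strand breaks continue during arrest and supply young intermediates that ordinarily become noncrossovers. The resolvase is thought to cut these as well, although this is inferred. The control thus contains background noncrossovers that never arose in the induced half, and subtraction can make unbiased cleavage appear crossover-specific.

The remedy lies in preparing the culture. Use a Rec104 anchor-away strain, in which rapamycin halts break formation, and leave Sgs1 intact so that junctions develop normally. When Zip1 staining shows 80–85% of cells fully synapsed, add 1 µg/mL rapamycin. Wait about an hour, take a baseline sample, induce the resolvase, and sample for four more hours. Both product frequencies must stay level in a portion given only rapamycin. If they rise, check depletion and delay induction.

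Express each product as a fraction of informative reads, and divide the increase in crossovers over baseline by the increase in noncrossovers. Provided both are detected comparably, a quotient near one indicates little bias on accumulated junctions at that locus.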